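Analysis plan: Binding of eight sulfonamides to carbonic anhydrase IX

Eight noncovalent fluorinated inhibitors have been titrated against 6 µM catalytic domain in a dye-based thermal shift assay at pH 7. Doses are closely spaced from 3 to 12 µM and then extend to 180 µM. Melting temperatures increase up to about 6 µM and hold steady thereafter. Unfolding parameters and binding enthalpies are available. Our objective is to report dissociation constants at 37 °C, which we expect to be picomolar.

The natural first choice is to fit every dose. That would understate affinity, potentially tenfold or more, because the Kd inferred from an unchanged melting temperature (Tm) scales with free ligand. The plateau may reflect dissociation too slow for equilibrium.

We will instead measure active protein, Pt, and anchor each curve at the ligand-free Tm and the first saturated dose, Lt. There, Kd = Lt/(Ku − 1) − Pt/(2Ku), where Ku is the ligand-free protein's unfolding constant at that dose's Tm. We will convert Kd to 37 °C by the van 't Hoff equation. Later doses will be plotted only.

Because this empirical approach rests on narrow evidence, we will repeat it at pH 5, where binding is weaker, with matching unfolding parameters. Using the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz), we will calculate:

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Estimates differing by more than about twofold will be labeled unconfirmed. Agreement shows only consistency, so titration calorimetry at pH 10, where binding should be nanomolar, will provide an independent check.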